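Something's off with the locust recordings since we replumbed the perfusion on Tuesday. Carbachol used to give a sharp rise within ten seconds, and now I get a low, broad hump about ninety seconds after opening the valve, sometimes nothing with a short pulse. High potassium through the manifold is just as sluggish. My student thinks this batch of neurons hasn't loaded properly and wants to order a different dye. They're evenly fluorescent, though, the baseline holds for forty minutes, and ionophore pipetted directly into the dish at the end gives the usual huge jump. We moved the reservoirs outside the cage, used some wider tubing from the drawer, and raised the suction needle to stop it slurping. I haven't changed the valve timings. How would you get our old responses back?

I'd restore narrow tubing and a shallow bath, and keep the dye. Even loading, a stable baseline and a big ionophore response say the indicator works, while sluggish potassium points to delivery. Longer, wider tubing delays and smears each pulse, and the raised needle deepens the bath, so short pulses get diluted away.

Start with the tubing between manifold and chamber. The reservoirs can stay outside, but put the manifold within about 10 cm of the dish and use roughly 0.5 mm bore for that stretch. A metre of 1.6 mm tubing holds 2 ml, a full minute's delay at 2 ml/min, whereas 10 cm of 0.5 mm holds just 20 µl. Prime every line up to the manifold and clear any bubbles.

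Next, lower the needle until the bath is about 2 mm deep, with the inlet close to the cells and suction opposite. A bevelled tip and gentler vacuum through a bleed valve should tame the slurping. Moving the reservoirs may also have changed the flow, so collect from each line for a minute and adjust their heights to give your old rate, or about 2 ml/min.

Before using more neurons, run dilute fluorescein into a cell-free chamber and image it with your usual valve timings. A long wait before anything appears means tubing volume or low flow, while prompt arrival with a slow rise and washout means bath exchange. Aim for arrival within a few seconds, then confirm with high potassium followed by carbachol. Pipetting potassium directly beside the cells should also give a sharp rise, which ought to reassure your student.

If exchange remains too slow, place a local perfusion outlet or puffer pipette a few hundred micrometres from the cells. Once it works, mark the reservoir and needle heights. Keep recordings made since Tuesday out of amplitude and timing comparisons, because those cells saw an unknown concentration.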